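At thirteen hours old, a germling of the fungus Trichoderma fits through a cell sorter's nozzle. It is convenient to screen, but variants with superior protein processing can look ordinary at that age. Their advantage appears after days of induction, probably because the secretory machinery is then stretched.

Resting sensory neurons can mislead too. A peptide that frees sodium channels from their moorings leaves their conductance unchanged, yet reduces it after sensitization, probably because the extra channels sent to the surface need anchoring. In both fields, a quiet system conceals what a burdened one reveals.

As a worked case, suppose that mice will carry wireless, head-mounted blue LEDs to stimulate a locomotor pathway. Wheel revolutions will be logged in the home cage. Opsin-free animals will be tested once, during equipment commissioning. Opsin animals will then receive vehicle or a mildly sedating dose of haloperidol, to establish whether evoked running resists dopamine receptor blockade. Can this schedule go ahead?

One check at rest is being asked to vouch for a later, altered state, although altering a system can change which inputs it responds to. Commissioning resembles the germling screen or resting culture, haloperidol provides the burden, and the LED's glow is the input presumed inert.

With fibre-delivered green light and raclopride, opsin-free mice can become more active during pulses that they ignore when undrugged. Flashes may rouse them, but the evidence is sparse, and extension to LEDs and haloperidol is only a suspicion. Such running would be wrongly credited to a drug-resistant pathway.

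Before starting, add vehicle and haloperidol sessions for the opsin-free mice. Match LED output, previous exposure and off, on, off timing, and counterbalance the injections with a washout. Calculate each session's change in revolutions per minute, inspecting controls separately by treatment. Resistance is supported only if the opsin group's increase under haloperidol reliably surpasses the controls' increase under haloperidol.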